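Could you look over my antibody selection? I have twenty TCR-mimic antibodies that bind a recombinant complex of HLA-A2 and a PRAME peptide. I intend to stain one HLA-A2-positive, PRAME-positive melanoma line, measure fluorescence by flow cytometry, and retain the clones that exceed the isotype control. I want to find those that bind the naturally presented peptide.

Your signal arises when a cell makes PRAME, processes it and displays enough peptide on HLA-A2 for bound antibody to be detected. A blank stain therefore reflects the cell as well as the clone.

Hepatitis B offers a warning. Certain TCRs against the envelope epitope S172 overlook antigen-positive HepG2.2.15, yet one or more of them recognizes other targets, including infected HLA-A2 HepaRG. Whether your antibodies behave similarly needs checking, and I would try this:

1. Add a second HLA-A2-positive line with more PRAME.
2. Add an unrelated HLA-A2-positive, PRAME-negative line, transfected with either strongly expressed full-length PRAME or empty vector. Confirm expression.
3. Stain the whole set with every clone, using matched antigen-negative cells to judge specificity. An isotype control cannot reveal binding to HLA-A2 carrying other peptides.

Discard a clone for nonbinding only if it fails everywhere, including on cells known to display this peptide. Take every clone with PRAME-dependent staining on any target into confirmation on unmodified tumour cells.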